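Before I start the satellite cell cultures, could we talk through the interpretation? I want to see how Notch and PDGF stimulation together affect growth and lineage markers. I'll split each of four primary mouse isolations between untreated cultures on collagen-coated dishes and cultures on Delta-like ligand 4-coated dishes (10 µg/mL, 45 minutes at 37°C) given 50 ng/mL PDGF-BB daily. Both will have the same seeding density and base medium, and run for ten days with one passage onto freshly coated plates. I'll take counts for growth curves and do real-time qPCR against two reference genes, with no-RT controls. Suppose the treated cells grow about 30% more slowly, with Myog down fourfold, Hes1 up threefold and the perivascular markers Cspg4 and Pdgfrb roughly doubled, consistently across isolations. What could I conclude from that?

My first question is whether these changes fit together. Hes1 is a direct Notch target, and Notch restrains MyoD activity and myogenin expression, so threefold more Hes1 with fourfold less Myog is coherent. Notch can also promote Pdgfrb expression and slow satellite cell cycling, so slower growth despite PDGF-BB doesn't trouble me.

I do wonder about the surfaces, since the controls have collagen and the treated dishes, as described, don't. Poorer attachment at seeding or passage could contribute appreciably to a 30% growth difference, and sparser cultures differentiate less. However, attachment alone is a poor explanation for the whole pattern, especially the Hes1 rise. Counts the day after each plating would separate cell loss from slower expansion.

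I also wonder whether PDGF-BB enriches contaminating fibroblasts or pericytes. To lower Myog fourfold by dilution alone, they would have to make up roughly three quarters of the culture, which should be obvious and is unlikely from good satellite cell preparations. A much smaller expansion could double Pdgfrb or Cspg4, so those are my softest readouts. Still, direct induction is expected from Notch activation, and consistency across isolations modestly favours it over variable contamination.

I would conclude that the combined culture condition activates Notch signalling, slows net expansion, suppresses myogenic differentiation and modestly raises perivascular gene expression. The likeliest reading is that the cells remain myogenic progenitors while acquiring some pericyte-like features. I couldn't claim conversion into pericytes, synergy, or a particular contribution from either ligand. I'd co-stain Pax7 with NG2 or PDGFRβ to place the markers in myogenic cells, and withdraw treatment to see whether they still form myotubes. Single-ligand arms on a matched coating would then show which stimulus does what.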